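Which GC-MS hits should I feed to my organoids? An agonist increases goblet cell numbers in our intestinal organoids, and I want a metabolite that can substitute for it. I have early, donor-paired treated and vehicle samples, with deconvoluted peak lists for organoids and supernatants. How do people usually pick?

Most people pick the biggest intracellular increases, which favors bystanders and misses signals that drop because cells export them. Add a related agonist that engages the target without increasing goblet cells. Within donors, favor metabolites shifted only by the effective agonist, whether up or down. Then integrate their quantifier ions at the expected retention times in the raw supernatant runs, without a threshold, because peak lists omit dilute compounds. Promote those rising outside, and keep undetected ones eligible. Evidence for this is slim and a drop doesn't prove export, so confirm by dosing organoids.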